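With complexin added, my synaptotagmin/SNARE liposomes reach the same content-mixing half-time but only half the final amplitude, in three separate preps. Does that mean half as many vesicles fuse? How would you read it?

Not necessarily. It means half as much content signal, which could reflect fewer vesicles fusing, fewer rounds per vesicle or more leakage. My best bet is that complexin holds back part of the population while the rest fuses normally, since uniform slowing would lengthen the half-time. That assumes both curves truly plateau, so run one pair three times longer.

The most useful next check is lipid mixing in the same reaction. If it also halves, there are probably fewer fusion events, through clamping or reduced docking. If it's unchanged, suspect hemifusion, dye transfer or content loss, and run a leakage control. Also add complexin to a finished reaction to exclude an effect on the reporter.

With soluble synaptotagmin C2AB, both amplitudes can depend strongly on which liposomes carry which probes, possibly in part because a few vesicles fuse repeatedly. Whether that holds for anchored synaptotagmin is unknown. Swap the probes using matched batches, with and without complexin. If the orientations disagree, report both and treat neither as the extent of fusion.

Then titrate complexin from about 0.1 to 10 µM and try a higher calcium concentration at the plateau. Recovery of the missing signal would support a reversible clamp. If you trigger with calcium, look at the raw traces before the trigger too, because fusion during preincubation can disappear in baseline subtraction and change the apparent amplitude.

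For now, report a halved content-mixing signal with an unchanged half-time. Counting the vesicles that fuse takes a single-vesicle assay.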